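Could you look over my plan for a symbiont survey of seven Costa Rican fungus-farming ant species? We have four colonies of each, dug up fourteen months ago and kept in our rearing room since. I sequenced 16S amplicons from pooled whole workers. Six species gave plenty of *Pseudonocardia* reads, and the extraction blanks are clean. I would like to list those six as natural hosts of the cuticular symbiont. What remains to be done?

You need field material first. Captive attines can gain cuticular *Pseudonocardia* that their wild relatives lack. This is real colonization, so it can give abundant reads alongside clean blanks. Your extracts also include the gut, where several lineages keep nearly identical *Pseudonocardia*. For now, code the species as unknown.

1. Return to the source populations and preserve newly emerged workers and foragers at the nest, from several colonies per species.
2. Dissect the propleural plates and guts, and sequence them separately without culturing.
3. Compare weak signals with blanks and a known field carrier. The symbiont need not dominate the reads.
4. List a species as a host if its field plates are consistently positive. Score it absent if adequately sampled field plates are negative. Four negative colonies still allow a prevalence of about half, so collect more where you can.
5. Sequence plates from your captive workers too. Where only captive plates are positive, report probable laboratory acquisition.

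If you saved workers during the original digs, dissect those first, because they let you compare the same colonies before and after captivity.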